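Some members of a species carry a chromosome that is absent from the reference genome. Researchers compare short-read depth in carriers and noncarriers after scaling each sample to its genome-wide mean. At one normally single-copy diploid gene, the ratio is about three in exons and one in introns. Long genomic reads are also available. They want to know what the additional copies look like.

**1. The intron ratio counts only reads that aligned. Why does that matter?**

Complete copies can retain conserved exons while their introns change too much for short reads to map. The exonic ratio R suggests 2R − 2, or about four, extra copies, but these could be either complete genes or intronless retrocopies. Even sharp coverage edges cannot decide, because conservation can end abruptly near splice sites.

**2. How could hidden introns be found?**

Map both groups' long reads with a genomic aligner, since long reads can carry an alignment through divergent stretches. If carriers now have excess depth in exons and introns alike, with variants concentrated in the introns, the evidence favors complete duplicates.

**3. Suppose the long reads show no excess anywhere. Is a retrocopy excluded?**

No, because standard alignment can clip or discard reads that lack introns. Run the candidates, including clipped and unmapped reads, through a separate splice-aware pass with GMAP and look for directly joined exons. Confirm any structure in other carriers, and leave both explanations open if none emerges.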